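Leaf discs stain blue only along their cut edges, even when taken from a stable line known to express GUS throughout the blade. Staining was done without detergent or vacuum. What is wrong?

The substrate almost certainly isn't getting into the tissue. X-Gluc crosses the waxy cuticle poorly, and air in the leaf keeps the solution out, so only cells beside the cut are exposed. The blue rim shows that the enzyme and substrate both work.

Add 0.1% Triton X-100 to your staining solution, typically 1 to 2 mM X-Gluc in 50 to 100 mM sodium phosphate at pH 7.0, with 10 mM EDTA and 0.5 mM each of potassium ferricyanide and ferrocyanide. Submerge the discs and apply vacuum for 5 to 10 minutes, releasing it slowly. Repeat two or three times, until they look dark and translucent and tend to sink. If you have no pump, put the discs and solution in a syringe, expel the air, seal the tip and pull back the plunger. Incubate at 37 °C in the dark for a few hours to overnight, then clear in several changes of 70% ethanol.

If the centres stay pale, pretreat with ice-cold 90% acetone for 20 minutes and rinse in buffer before infiltrating. Younger leaves and smaller discs also help.

For a quick confirmation, prick the middle of one disc before staining it the old way. A blue halo around the hole points to access as the problem. Include wild-type discs with the new protocol to check background.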